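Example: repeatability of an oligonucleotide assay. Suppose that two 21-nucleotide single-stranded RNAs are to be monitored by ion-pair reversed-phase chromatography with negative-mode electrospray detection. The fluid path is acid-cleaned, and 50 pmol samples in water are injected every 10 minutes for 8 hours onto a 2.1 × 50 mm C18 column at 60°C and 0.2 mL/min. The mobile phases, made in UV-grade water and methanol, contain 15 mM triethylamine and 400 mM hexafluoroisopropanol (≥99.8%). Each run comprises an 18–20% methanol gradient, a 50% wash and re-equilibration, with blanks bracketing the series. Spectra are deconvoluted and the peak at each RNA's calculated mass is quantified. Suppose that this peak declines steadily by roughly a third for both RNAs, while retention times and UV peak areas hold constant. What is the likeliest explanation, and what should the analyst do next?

Let's start with what stays constant. Steady UV areas and retention tell us that the same amount of RNA is eluting, so degradation or adsorption is a poor explanation for losing a third. We are losing either ionisation efficiency or the share of ions that appear at the calculated mass.

Now we can compare amounts. Each injection contains 50 pmol of RNA, or about 1 nmol of phosphate, and each cycle uses 2 mL of eluent. UV grade and 99.8% purity say little about alkali metals. If we assume roughly 10–100 ppb of sodium from solvents, additives and glass, we deliver about 1–9 nmol per cycle, for 48 cycles. Triethylammonium is in large excess and competes, but it leaves as a volatile amine during electrospray, whereas sodium and potassium stay. An average of only about 0.4 extra metal ions per strand would remove a third of the parent peak.

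Why would the loss grow? Acid cleaning empties the binding sites on the fluid path, which initially scavenge metals and then load up under the mildly basic eluent, leaving more available to the RNA. A 50% methanol wash does little to strip them, and blanks contain no RNA to reveal them. Mobile-phase ageing or source fouling could also reduce the response. Steady retention argues against substantial evaporation, and these clean, volatile injections should cause little fouling, although neither is strictly excluded.

Our likeliest explanation is progressive sodium and potassium adduction. We should first compare early and late spectra for growth at +22 and +38 Da and their multiples, checking whether parent plus adducts stays roughly constant. If so, we should acid-clean again, use low-metal reagents in suitable plastic bottles, and add a brief low-pH flush, such as 0.1% formic acid, with re-equilibration to each cycle. If the summed signal falls too, we should try fresh eluent and then check the source.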